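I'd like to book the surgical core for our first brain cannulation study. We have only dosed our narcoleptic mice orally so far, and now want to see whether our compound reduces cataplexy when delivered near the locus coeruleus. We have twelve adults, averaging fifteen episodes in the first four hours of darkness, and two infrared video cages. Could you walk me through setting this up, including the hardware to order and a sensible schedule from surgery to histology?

I'd implant bilateral guides and compare drug with vehicle within each mouse, but pilot three mice first. Pontine cannulation plus vehicle infusion can nearly abolish cataplexy, possibly through stress. The size of the drop is uncertain, but plan for your fifteen episodes becoming about one, too few to show a reduction with twelve mice.

Book one practice session to check coordinates with dye in spare mice, one pilot surgery day, and two provisional days a month later. Record the pilots before surgery, after recovery and after vehicle. If counts collapse, try longer recovery, mock infusions, remote infusion or chocolate, all unproven fixes. Implant the rest once vehicle reliably leaves several episodes per session, then allow about eight weeks.

Order sixteen 26-gauge double guides with roughly 1.8 mm spacing, matching dummies and caps, and 33-gauge injectors projecting 1 mm. You'll also need a dual syringe pump, two 1 to 2 µl syringes, tubing, anchor screws and dental cement. Confirm that your animal protocol covers infusions and that the compound dissolves in artificial cerebrospinal fluid.

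Operate in week one, with analgesia, aiming about 5.4 mm behind bregma, 0.9 mm lateral and 3.7 mm below the skull, with guides ending 1 mm higher. Use weeks two and three for recovery, handling and a fresh baseline.

In weeks four to six, give vehicle and two doses in counterbalanced order. Two mice nightly tests everyone weekly. Just before lights off, infuse 100 nl per side over two minutes, wait two more before withdrawing, and record for four hours. Score blind, and borrow EEG if possible, since video can confuse sleep with cataplexy.

In weeks seven and eight, infuse dye, perfuse and stain for tyrosine hydroxylase to check placement. The fourth ventricle is close, so look for leakage there. Analyze misses separately, as they help show whether the effect is local.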